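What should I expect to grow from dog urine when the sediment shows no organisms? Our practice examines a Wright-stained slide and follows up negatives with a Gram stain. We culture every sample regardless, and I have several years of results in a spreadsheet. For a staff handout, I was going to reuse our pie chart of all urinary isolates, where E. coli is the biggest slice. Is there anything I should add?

Draw a new chart using only isolates that both slides missed. Organisms differ in how easily they are seen, sometimes enough for a small slice of your present chart to become the largest.

For each group, work out the fraction missed on Wright, then the fraction of those also missed on Gram. Multiply both by its share of all isolates, and rescale the results to total 100%. This shows what slips through and at which step. E. coli might still lead, but its overall frequency cannot establish that.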